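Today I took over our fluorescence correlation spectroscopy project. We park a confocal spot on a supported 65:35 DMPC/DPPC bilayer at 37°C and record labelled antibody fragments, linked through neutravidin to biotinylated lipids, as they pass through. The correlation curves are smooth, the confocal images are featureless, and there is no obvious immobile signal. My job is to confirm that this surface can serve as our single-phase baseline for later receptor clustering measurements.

What would my spot actually notice? It averages over a few hundred nanometres, so molecules skirting smaller obstacles could still give smooth curves. The phase diagram cannot reassure me either. It describes bare lipid, whereas neutravidin binding seems able to induce tiny gel domains slightly above the melting range.

The essential measurement is therefore atomic force microscopy on either side of the coupling step. I will map fields roughly 3 µm across at 37°C, incubate with our working amount of neutravidin for an hour, and map them again.

I also want a series running from our blend to pure DMPC, keeping substrate, biotin fraction, protein coverage and temperature constant. With calibrated beam radius w and diffusion time τ, I get D = w²/(4τ). A persistent shortfall against the DMPC-rich plateau, even of a tenth or so, would point to obstacles.

The gel explanation rests on limited, indirect evidence, so I will look for reversible melting of any patches and inspect coated DMPC for protein clumps. Our baseline should come from well within the plateau.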